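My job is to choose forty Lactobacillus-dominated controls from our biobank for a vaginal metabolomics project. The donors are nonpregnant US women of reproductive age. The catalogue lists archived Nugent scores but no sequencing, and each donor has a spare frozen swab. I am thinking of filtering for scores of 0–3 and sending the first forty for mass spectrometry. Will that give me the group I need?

The filter only gets me candidates. Communities dominated by Enterococcus or Staphylococcus on 16S often score 0–3 as well, even though I would expect at least four points without lactobacilli. Any that slipped through would mix their metabolites into my Lactobacillus baseline, and the catalogue gives me no way to spot them.

I therefore need profiles before committing the samples. I will shortlist extra low scorers, sequence their spare swabs, and list Enterococcus and Staphylococcus communities separately beside their scores. The forty controls will come from donors whose profiles confirm Lactobacillus dominance.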